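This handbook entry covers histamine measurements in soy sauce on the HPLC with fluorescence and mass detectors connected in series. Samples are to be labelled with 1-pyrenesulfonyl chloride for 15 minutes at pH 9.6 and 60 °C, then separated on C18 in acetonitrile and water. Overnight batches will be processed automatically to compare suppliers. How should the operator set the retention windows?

Pairing histamine with this label produces three widely separated peaks, so one window misses two.

1. Run histamine alone at two levels beside a blank to locate them.
2. Confirm m/z 640–641 for each, because all three are doubly labelled.
3. Resolve the last from cadaverine to at least 1.5, since they elute close together.
4. Add their fluorescence areas, which calibrates linearly but may or may not improve on one peak.
5. Compare peak shares in standards and spiked sauce, because shifts could introduce bias. If they match, use the sum throughout.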